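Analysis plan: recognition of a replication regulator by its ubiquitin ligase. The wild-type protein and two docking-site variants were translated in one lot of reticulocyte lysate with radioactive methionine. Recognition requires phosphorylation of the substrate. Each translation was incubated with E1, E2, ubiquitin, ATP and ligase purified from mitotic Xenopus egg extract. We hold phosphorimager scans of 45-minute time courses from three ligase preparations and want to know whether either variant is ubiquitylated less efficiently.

The translations will be analysed as used, without pretreatment. Phosphates acquired in reticulocyte lysate can bias degradation assays in whole mitotic extract, where they may speed conversion to a hyperphosphorylated form that escapes destruction. Such assays call for a parallel portion treated with bead-bound alkaline phosphatase and desalted. Our reactions contain purified ligase, so there is no mitotic extract to drive that conversion and no degradation to escape. Removing phosphates could sharply reduce ubiquitylation, because the kinases needed to restore them may be missing.

For each lane, we will subtract background and divide the signal in ubiquitin conjugates by the total of conjugated and unconjugated substrate. Phosphorylated bands without ubiquitin will count as unconjugated, with the time-zero lane marking their positions. Initial rates will be estimated from the early, approximately linear part of each curve.

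Each variant's rate will be divided by the wild-type rate from the same ligase preparation. We will report all three ratios and their geometric mean. Any repeats will use the same lysate lot and volume.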